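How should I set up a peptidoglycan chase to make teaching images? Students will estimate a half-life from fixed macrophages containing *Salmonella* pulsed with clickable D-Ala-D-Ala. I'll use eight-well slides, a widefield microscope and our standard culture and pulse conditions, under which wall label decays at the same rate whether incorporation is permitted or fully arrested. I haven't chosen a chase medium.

**Best answer:** Your students will derive a removal rate from a remaining amount, which goes wrong if fresh material arrives quickly enough to offset the loss. That happens in *Chlamydia*, where probe left after washing continues to enter the wall, even with unlabelled competitor present. Rapid turnover then resembles simple dilution by growth until incorporation is reversibly blocked.

If that were distorting your curve, though, arresting incorporation would make the label disappear faster. Under your conditions the rates are the same, so resupply is too small to matter and an ordinary chase is adequate.

Wash after the pulse, add normal probe-free medium, and fix wells at zero and at intervals spanning the decay. Keep exposure settings constant. Have the students measure background-subtracted integrated fluorescence per infected cell, fit an exponential with a constant offset, and divide ln(2) by the rate constant.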